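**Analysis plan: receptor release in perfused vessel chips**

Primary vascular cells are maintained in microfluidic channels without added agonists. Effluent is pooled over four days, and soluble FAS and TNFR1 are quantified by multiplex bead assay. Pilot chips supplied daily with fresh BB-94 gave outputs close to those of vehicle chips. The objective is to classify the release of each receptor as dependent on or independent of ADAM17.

**Primary comparison.** Classification will rest on stable knockdown. The pilot cannot exclude ADAM17, because prolonged constitutive shedding may depend on it yet persist under replenished BB-94. Support for this concern is sparse, so we will report drug and knockdown effects side by side.

Chips will carry either of two independent ADAM17 shRNAs, a non-targeting shRNA, empty vector or no vector. We will use at least three biological replicates and two isolates. Matched chips will be immunoblotted at the beginning and end of perfusion.

**Endpoint.** Output will equal concentration × effluent volume ÷ cell number. For each shRNA, we will estimate 1 − (knockdown output ÷ non-targeting output) with a 95% confidence interval.

**Supporting comparison.** TIMP-1, TIMP-2 and TIMP-3 will each be overexpressed against empty adenovirus, with caspase-3 monitoring. Selective suppression by TIMP-3 will count as corroboration.

**Decision rules.** Reductions with both shRNAs will indicate dependence, whether direct or indirect. A major contribution will be rejected only if strong depletion leaves output unchanged and the intervals exclude a prespecified meaningful reduction. All other outcomes will be inconclusive.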